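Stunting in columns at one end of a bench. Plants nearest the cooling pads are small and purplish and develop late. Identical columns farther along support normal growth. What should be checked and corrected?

Check for chilling first. Air is coldest where it leaves the pads, and cold shoots and roots would explain the small size, purpling and late development together. Cold roots also take up phosphorus poorly, so plants can look deficient even with adequate feed.

Put shaded temperature loggers at canopy height at both ends of the bench, with probes 5 to 10 cm into the columns, for three to five days. A sustained difference of 2 to 3 °C is enough to slow development noticeably. Include nights, since air can leak through idle pads.

If that end is colder, move the columns to where growth is normal, or at least 2 m from the pads. If space is tight, fit a polythene baffle to deflect air above the plants without restricting ventilation, and insulate the columns. Check that the louvres close and that the cooling setpoint isn't too low.

The next possibility is overwatering, because cool columns dry slowly and may also catch pad spray. Compare column weights before irrigation. If they stay heavy, clear the drains, stop any spray and water them less often. Also collect the output from a few drippers at each end, and clean or replace weak ones, since they could be underfeeding the plants.

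To confirm the cause, swap three affected columns with three healthy ones. Greener new growth within two weeks in those moved away points to position. If they stay purple, test drainage pH and conductivity and leaf phosphorus before adding fertiliser, and inspect the roots for rot.

Affected plants will probably remain behind, so record their positions and include distance from the pads in the analysis. If one treatment was concentrated there, its effect may be inseparable from the cold and need repeating. Next time, put spare plants at the pad end and arrange blocks so that every treatment appears at each distance from the pads.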